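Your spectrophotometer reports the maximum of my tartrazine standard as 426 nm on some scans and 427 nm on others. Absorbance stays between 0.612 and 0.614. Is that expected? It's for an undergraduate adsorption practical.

Yes, that's expected. Tartrazine has a broad peak at about 426 to 427 nm, and the top is so flat that tiny amounts of noise decide which wavelength the software picks. Your absorbance spread is only about 0.3%, which is good repeatability.

Choose 427 nm and have the students read all standards and samples at that fixed wavelength.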